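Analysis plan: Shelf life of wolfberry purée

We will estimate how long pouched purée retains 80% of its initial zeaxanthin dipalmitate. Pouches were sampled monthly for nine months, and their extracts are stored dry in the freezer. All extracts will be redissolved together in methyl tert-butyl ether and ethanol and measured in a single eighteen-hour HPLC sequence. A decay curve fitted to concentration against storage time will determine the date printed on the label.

The autosampler will be held at 20 °C, with 0.1–0.2% butylated hydroxytoluene providing oxidation protection. Refrigerating the vials can remove roughly a tenth of the diester signal hourly even in this solvent, probably through crystallization, and that loss could be mistaken for decay in the pouch. Because behavior in purée extracts is uncertain, the most concentrated one will first be injected hourly for eighteen hours. We will regress area on time and calculate hourly percentage drift as 100 × slope / intercept. Samples will be run, in random order, only once drift is negligible.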